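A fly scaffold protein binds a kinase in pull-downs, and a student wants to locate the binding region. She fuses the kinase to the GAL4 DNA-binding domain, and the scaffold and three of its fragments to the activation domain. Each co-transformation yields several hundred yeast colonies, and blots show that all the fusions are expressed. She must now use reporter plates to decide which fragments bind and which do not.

Begin with what a patch represents. Each colony descends from a separate transformant, and transformants need not behave alike. Let p be the probability that one activates the reporters. The customary handful of patches assumes that binding makes p nearly 1, yet true partners can give only 0.05–0.20. The evidence for this is narrow, so she should measure p for her intact scaffold first.

One colony fails with probability 1 − p, so n independent colonies all fail with probability (1 − p)^n. For six colonies at p = 0.05, that is 74%. Mixing colonies is no remedy, because it erases the count, and 60% of ten-colony mixtures would still hold no responder.

Requiring a miss probability of at most 5% and taking logarithms gives n ≥ ln(0.05)/ln(1 − p), which is 59 at p = 0.05. Hence she should test 50–100 colonies per pair individually, choosing 100 wherever a negative defines the map.

Estimating p requires a numerator and a denominator. She picks colonies from medium without leucine and tryptophan and patches each lightly onto two grids. One uses that same medium and counts viable colonies. The other also omits histidine and adenine and includes X-α-Gal, and it counts responders, which must both grow and turn blue. All plates are read together after three to five days.

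Background also contributes responders, so both empty-vector controls need identical treatment and numbers. Fisher's exact test compares the counts. For example, 6/100 against 0/100 would give a two-sided P near 0.03. Borderline counts call for more colonies, and an excess repeated in an independent transformation supports an interaction even when most colonies fail.

For zero responders, solving (1 − p)^n = 0.05 gives an upper bound of approximately 3/n, which she reports alongside "not detected".

Finally, nothing in this derivation equates p with affinity. She should confirm infrequent positives with a pull-down of bacterially expressed fragments.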